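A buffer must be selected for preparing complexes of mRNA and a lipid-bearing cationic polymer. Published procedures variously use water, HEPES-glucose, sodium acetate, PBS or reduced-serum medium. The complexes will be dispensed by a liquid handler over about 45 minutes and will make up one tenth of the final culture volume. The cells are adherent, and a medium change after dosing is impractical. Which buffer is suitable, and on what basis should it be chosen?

Use 20 mM HEPES with 5% (w/v) glucose at pH 7.4, prepared RNase-free and sterile filtered. The deciding requirement is that complexes dispensed at minute 45 behave like those dispensed first. Low ionic strength preserves the charge repulsion that limits aggregation, while the neutral, roughly isotonic solution can safely remain on the cells.

The alternatives suit narrower circumstances:

1. Sodium acetate, at 10 to 25 mM and about pH 5, is better if the polymer needs protonation to dissolve, bind RNA or keep the complexes dispersed. Check the medium's pH after dosing.
2. Water often gives small complexes, but leaves pH uncontrolled and lowers culture osmolality by about 10%.
3. PBS and reduced-serum medium promote particle growth with many polycations. Larger particles can settle onto cells and transfect well, but can also be more toxic, and these diluents are best reserved for prompt dosing.

At one tenth of the culture volume, HEPES-glucose adds about 28 mM glucose. If that matters to the assay, replace the glucose with 9% sucrose.

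Confirm the choice with one trial on the liquid handler. Prepare complexes in HEPES-glucose, acetate and the supplier's recommended diluent, starting at 10 to 20 ng/µL reporter mRNA and a fixed polymer ratio. Allow 15 minutes for assembly, then dispense 10 µL into 90 µL of medium in triplicate after a further 0, 20 and 45 minutes. Include buffer-only wells and a hand-pipetted control, and measure expression and viability at 24 hours. Light scattering at the same holding times is useful if available, since some lipid-bearing polymers aggregate at neutral pH at low polymer to RNA ratios, even with the RNA fully bound. If HEPES-glucose gives micron-sized particles and poor viability while acetate does not, try a higher ratio before switching, because acidic mixing can reduce delivery.

Choose the buffer that gives adequate expression and good viability with little drift, for example under 20%, even if another gives a higher initial signal. If all of them drift, prepare smaller, staggered batches. If only the robot-dosed wells perform poorly, suspect adsorption to the reservoir or tubing, and use low-binding plastics and discard the first dispense. For routine runs, place reference wells at the beginning and end so that any drift is visible.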